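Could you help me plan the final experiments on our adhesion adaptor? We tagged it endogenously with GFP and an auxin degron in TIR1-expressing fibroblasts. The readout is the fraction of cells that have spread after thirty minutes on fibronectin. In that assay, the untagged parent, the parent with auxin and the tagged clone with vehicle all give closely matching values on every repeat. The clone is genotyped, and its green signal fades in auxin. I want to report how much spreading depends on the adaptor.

Go ahead with the clone you have, and compare auxin with vehicle as usual.

A fluorescent degron causes trouble when the fusion is already too weak to support the phenotype. The vehicle cells then fall below the parent, and depletion has little left to take away. Your vehicle-treated clone matches the parent in the very spreading assay you will report, so that problem is absent here. Auxin also leaves the parent alone. Rebuilding with a shorter tag would gain you nothing for this question.

1. Set the treatment time. Collect lysates over an auxin time course and immunoblot for GFP or the adaptor. Choose the earliest point at which depletion has leveled off with little protein remaining.

2. Split one culture of the clone into auxin and vehicle arms with equal solvent concentrations. Keep the treatments present during detachment and replating so that the protein does not return.

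3. Plate both arms on the same batch of fibronectin and fix at thirty minutes, exactly as before. Carry the parent along, with and without auxin, as your routine control.

4. Score the fraction spread with the sample labels hidden and the criterion fixed in advance. Count all the cells in each field, because measuring area only among spread cells could miss a change in how many spread at all.

5. Repeat for at least three biological replicates. In each, calculate the depletion effect as 1 − I/V, where I is the fraction spread with auxin and V is the fraction with vehicle. Report the individual values, their mean and its uncertainty.

6. Show the parental data in the same figure, with the tagging cost, 1 − V/P, where P is the untreated parent. Yours is near zero.

You can read a drop as the adaptor's contribution to spreading. If there is none despite thorough depletion, spreading under these conditions tolerates its loss. Should you later move to a different assay, compare the clone with the parent there too.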